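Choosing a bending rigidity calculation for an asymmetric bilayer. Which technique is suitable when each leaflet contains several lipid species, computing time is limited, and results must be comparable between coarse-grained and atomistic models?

I'd use real-space splay fluctuation analysis, as in the ReSIS method. It handles mixtures, gives a modulus for each leaflet, and typically needs only 300 to 500 lipids and a few hundred nanoseconds after equilibration.

Fit the splay distribution for each lipid pair type, average the inverse moduli weighted by pair frequency, and add the two resulting leaflet moduli. Use equivalent directors at both resolutions, ideally by mapping the atomistic trajectory onto beads. Match leaflet tensions too, because differential stress can change the stiffness.

There are two good alternatives:

- Orientation spectra suit 400 to 1,000 lipids when a whole-bilayer value is enough.
- Height spectra need thousands of lipids but capture softening from lipid sorting, which local methods can miss. One large coarse-grained run makes an affordable cross-check. If you fit correlations between leaflets, an atomistic run may need a larger box, because its leaflets can decouple at longer wavelengths.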